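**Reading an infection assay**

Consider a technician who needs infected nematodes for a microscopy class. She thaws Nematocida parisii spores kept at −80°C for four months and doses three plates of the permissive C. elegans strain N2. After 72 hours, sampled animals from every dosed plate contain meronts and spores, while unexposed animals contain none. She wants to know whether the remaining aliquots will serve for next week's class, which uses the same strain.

Storage history matters when a failure to infect is used to exclude a species from a parasite's host range. Limited evidence suggests that frozen spores can fail in marginal hosts while still infecting permissive ones, so such negatives need repeating with spores purified that day.

Here the only host is permissive, and it is the very strain on which the stock was checked. Her test therefore answers her question directly. She should thaw another aliquot, apply the same dose about 72 hours before class, and include an unexposed plate as usual.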